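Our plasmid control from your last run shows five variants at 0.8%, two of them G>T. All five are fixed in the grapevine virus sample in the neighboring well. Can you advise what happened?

This is almost certainly carryover from the grapevine virus sample into your plasmid control. Five variants at the same frequency, all fixed in the neighbor, indicate that about 0.8% of the control's reads there came from that sample. The two G>T changes fit that explanation without any oxidative damage.

Transfer between wells during library preparation is the likeliest route. Index misassignment is the alternative, particularly if the two libraries shared an index. The sample sheet is the quickest check: unique dual indexes would point strongly to physical transfer, while a shared index plus similar leakage in distant wells sharing indexes would suggest misassignment.

Please treat low-frequency calls from this run as provisional, especially those below about 2% to 3% that match a major allele in another sample. Each sample should be screened against the others, since transfer can vary between wells. Consensus sequences with good coverage should be unaffected, and the control can still estimate background error with those five positions masked.

If you need variants near 1%, the control and any affected samples should be prepared again from original stocks, with unique dual indexes, empty wells between them and a water blank. Resequencing the existing libraries would not remove physical contamination. A fresh plasmid aliquot is best, in case the transfer reached the submitted material.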